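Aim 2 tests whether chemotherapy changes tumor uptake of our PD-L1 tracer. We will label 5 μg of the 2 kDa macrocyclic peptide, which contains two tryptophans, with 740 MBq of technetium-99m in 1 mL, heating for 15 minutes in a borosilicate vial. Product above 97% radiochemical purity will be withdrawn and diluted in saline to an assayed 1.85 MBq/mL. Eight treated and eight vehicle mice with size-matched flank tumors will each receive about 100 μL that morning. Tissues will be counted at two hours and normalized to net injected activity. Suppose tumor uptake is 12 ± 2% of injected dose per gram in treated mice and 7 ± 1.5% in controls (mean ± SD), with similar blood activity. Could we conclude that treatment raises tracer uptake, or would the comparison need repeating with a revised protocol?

The difference is 5 percentage points per gram with a standard error of about 0.9, giving a 95% interval of roughly 3 to 7. Noise is an unlikely explanation, so I need to consider whether anything happening to the peptide could manufacture it.

It first sits hot in 740 MBq/mL, where radicals could oxidize its tryptophans. But purity above 97% is established after that exposure, and the 400-fold dilution then sharply reduces further radiolysis. Even if the purity assay missed some oxidized peptide, both groups receive the same preparation, and poorer binding would tend to blunt a difference.

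After dilution, the peptide is at most about 6 nM in plain saline, so a hydrophobic macrocycle could lose an appreciable fraction to vial and syringe walls. However, the diluted activity is assayed and uptake is normalized to net injected activity, so material left behind is not counted as delivered. I also see no reason for wall losses to track treatment.

Each mouse then receives about 0.185 MBq and at most roughly 0.6 pmol. That is ample for gamma counting at two hours and very unlikely to saturate tumor PD-L1, so small variations in peptide mass should not matter. Chemotherapy could slow renal clearance and leave more tracer circulating, but similar blood activity argues against that explaining a 70% increase. Size matching removes the other obvious explanation, that smaller tumors take up more per gram.

On reaching a treated tumor, the tracer may find more PD-L1, better perfusion or easier passage into the tissue. These data don't distinguish among those, but each would be a real increase in uptake, which is what the aim asks about.

With those results, I would confidently conclude that treatment raises two-hour tumor uptake of the tracer in this model, and I would not repeat the comparison.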